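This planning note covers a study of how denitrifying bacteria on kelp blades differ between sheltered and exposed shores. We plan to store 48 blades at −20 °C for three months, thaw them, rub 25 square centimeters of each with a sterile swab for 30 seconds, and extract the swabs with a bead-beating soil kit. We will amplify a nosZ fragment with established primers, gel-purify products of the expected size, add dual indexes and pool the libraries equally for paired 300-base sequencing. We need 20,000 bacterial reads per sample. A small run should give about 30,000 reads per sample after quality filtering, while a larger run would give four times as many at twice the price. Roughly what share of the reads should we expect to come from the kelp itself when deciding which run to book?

The worry about kelp reads is a natural one, because freezing and thawing will rupture blade cells, and rubbing will collect their DNA along with the biofilm. If we were amplifying 16S rRNA genes, plastids and mitochondria could take a large share of the run. But what we sequence depends on what our primers copy, and nosZ encodes nitrous oxide reductase, a prokaryotic enzyme with no recognized counterpart in the kelp's nucleus or organelles. Even an extract rich in kelp DNA offers no true host target.

Could we get kelp products anyway? Primers for nosZ are usually degenerate and can misprime when their target is scarce. However, we are cutting out the band of the expected size, so a kelp product would have to both amplify well and happen to match that length. Carried-over genomic DNA should mostly be left behind on the gel too. A chance product of the right size remains possible, but nothing here gives us a reason to budget for one.

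Kelp polysaccharides and phenolics might inhibit the PCR, or blades from one shore might carry few denitrifiers. The soil kit is designed to remove inhibitors, though, and either problem would tend to show up as a weak or missing band before sequencing. Buying more reads would not repair that.

That leaves the margin. With 30,000 filtered reads and 20,000 needed, we have 30,000 − 20,000 = 10,000 to spare, so an average sample could lose 10,000/30,000, or a third, before falling short. Quality losses are already counted, and equal pooling should keep most libraries reasonably close to that average.

We should therefore expect essentially none of the reads to come from kelp, probably around one percent or less. That figure is a judgment rather than a measurement, but we can be quite confident that the share will be far below a third. Let's book the small run.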